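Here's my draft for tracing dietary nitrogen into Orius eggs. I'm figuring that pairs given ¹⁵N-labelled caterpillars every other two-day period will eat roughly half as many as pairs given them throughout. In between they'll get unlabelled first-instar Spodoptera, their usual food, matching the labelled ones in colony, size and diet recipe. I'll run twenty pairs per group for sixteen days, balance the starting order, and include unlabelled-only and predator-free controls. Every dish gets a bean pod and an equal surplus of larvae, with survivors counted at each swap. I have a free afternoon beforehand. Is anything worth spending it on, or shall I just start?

Sixteen days gives eight two-day periods, so the alternating pairs will have labelled prey for four periods against eight in the continuous group. They should eat about half as many labelled larvae, provided the kill rate does not depend on which kind is in the dish.

That would fail if the intervening food were more attractive, more filling or easier to catch, because the bugs might feed heavily on it and slacken during labelled periods. Here both kinds are their usual prey, matched in colony, size and diet recipe. The remaining difference is the nitrogen isotope, which is very unlikely to change taste, behaviour or nutritional value enough to matter. An equal surplus keeps supply from limiting either group, and every dish has the same access to plant moisture. An afternoon preference trial would have no plausible difference to find and little power to detect a small one.

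Appetite may change with age and egg production, but balancing the starting order spreads that across labelled and unlabelled periods. The predator-free dishes account for larvae lost to cannibalism or natural death, and the unlabelled-only pairs give the isotope baseline. Egg enrichment need not be exactly half, since females store nitrogen and carry it between periods, but that is part of what you are tracing and does not undermine the intake estimate. Your survivor counts will also measure the actual ratio of prey killed, so the analysis need not rest on the assumption.

Roughly half is a sound expectation, and nothing here needs the free afternoon. Go ahead and start.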